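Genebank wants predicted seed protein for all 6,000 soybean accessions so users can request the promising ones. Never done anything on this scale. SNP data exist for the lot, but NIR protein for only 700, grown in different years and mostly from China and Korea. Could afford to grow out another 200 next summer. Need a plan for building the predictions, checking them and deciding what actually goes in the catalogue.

Use GBLUP, and spend the 200 plots mainly on material unlike your 700, since that is where predictions will be weakest. The rrBLUP package handles this on a decent laptop.

1. Filter SNPs (under 10% missing, minor allele frequency above 1%), impute, flag duplicates and plot principal components to find poorly covered groups.

2. Put protein on one moisture basis and NIR calibration, then estimate accession means adjusted for year. Check that years share accessions, or year and origin may be confounded.

3. Cross-validate with near-duplicates kept together, then leave out whole genetic groups. Report accuracy within groups, because group differences inflate the overall figure. Start with an intercept as the only fixed effect, since fixed origin or principal component effects can spoil rankings in groups absent from training. That varies between datasets, so check with and without them on the omitted groups.

4. Grow about 150 accessions from poorly covered groups, 30 predicted high and 20 already measured to link years. Block by maturity, repeat checks and choose material that will ripen at your site.

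5. Save predictions before sowing for an honest test, then retrain with the new data.

In the catalogue, list measured and predicted protein separately, with a prediction interval and model date. Where a group validates poorly, show "insufficient data". Include maturity group, and warn that high protein often means lower oil and yield.

Before choosing the 200, search USDA GRIN for matching accessions, as its extensive protein records could enlarge your training set for free.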